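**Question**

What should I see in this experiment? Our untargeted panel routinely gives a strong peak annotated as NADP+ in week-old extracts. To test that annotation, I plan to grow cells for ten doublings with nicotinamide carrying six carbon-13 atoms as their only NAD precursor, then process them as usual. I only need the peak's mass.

**Best answer**

Stored mixtures can keep changing, much as refrigerated peptide–RNA particles can grow less toxic, probably as free peptide disappears. Your extracts may well lose some NADP+ or exchange it with NADPH. Such reactions are probably why untargeted comparisons of pool size can come out backwards.

That error depends on comparing amounts, whereas you are asking about mass. Decay can shrink the peak, but surviving molecules keep their carbon atoms, and you already get ample signal after a week.

Use your normal extraction and queue, with an unlabelled culture alongside. If the annotation is right, expect the peak at the same retention time, about six mass units heavier for a singly charged ion.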